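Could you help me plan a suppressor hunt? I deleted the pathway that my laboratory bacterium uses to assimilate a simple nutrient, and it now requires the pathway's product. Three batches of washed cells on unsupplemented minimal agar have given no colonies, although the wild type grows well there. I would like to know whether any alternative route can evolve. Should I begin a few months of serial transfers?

Try much more of that nutrient first. Healthy wild-type growth only shows that your agar feeds the native pathway. A newly recruited enzyme is usually inefficient and may need several times as much substrate to support a colony.

Prepare plates at increasing concentrations, from your present level to the wild type's tolerance limit. Give each roughly 10⁷ washed cells and at least eight days. Consider transfers only after that. This cannot supply a missing enzyme activity, so if everything stays blank, report that no suppressors appeared within the range tested.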